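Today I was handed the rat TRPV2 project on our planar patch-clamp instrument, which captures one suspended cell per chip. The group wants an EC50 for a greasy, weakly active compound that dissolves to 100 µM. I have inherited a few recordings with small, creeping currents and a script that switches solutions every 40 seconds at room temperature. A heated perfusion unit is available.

That creep tells me the script moves on before the channel has finished responding, so I would be fitting underestimates. I cannot raise the dose. I could sensitize with heat and rerun the script, but then I might just get bigger currents that still creep for minutes. I need to prime with heat and also stay warm during dosing. I have no grounds to assume that 2-APB would prime equally well.

First I must find out whether the unit can deliver 5 °C/s at the cell and whether chip seals survive 60 °C. If not, I will move to a pipette rig.

My solutions will be calcium-free, with 5 mM external and 10 mM internal EGTA. Every run gets a new chip and cells that have never been heated. After gaining whole-cell access at 25 °C, I will clamp at −70 mV and make one compound-free ramp to about 60 °C, watching for a sharp inward current around 55 °C.

Then comes the part I must not skip: the perfusate goes to 42 °C and remains there. From a holding potential of 0 mV, I will sweep from −100 to +100 mV at 0.4 V/s once a second. When the baseline is steady, I will deliver 10, 30, 60 and 100 µM, switching at each plateau and filling in the steepest region later. Vehicle runs and untransfected cells get the same temperature history, since a loosening seal could mimic a slow response.

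I will subtract the primed warm baseline and fit each voltage extreme separately to I = Imax/[1 + (EC50/c)^h], for concentration c and Hill coefficient h. This approach rests on little evidence, so my own traces must show that it works here. If the top concentrations converge, I will quote an apparent EC50 for heat-primed channels at 42 °C. If they keep climbing steeply, I will report it as unresolved.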